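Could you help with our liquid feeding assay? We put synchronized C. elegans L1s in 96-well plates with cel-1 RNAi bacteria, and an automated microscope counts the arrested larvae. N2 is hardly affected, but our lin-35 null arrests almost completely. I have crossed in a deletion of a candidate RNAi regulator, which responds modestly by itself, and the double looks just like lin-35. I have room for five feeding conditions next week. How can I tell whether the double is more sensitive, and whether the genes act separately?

Spend all five conditions between full and half strength. Since N2 hardly responds, lin-35 may only just reach the knockdown needed for arrest. Replacing a third of the food with vector bacteria can then release nearly all the larvae, and a series of 100%, 50%, 25% and 10% could give you one saturated condition and three blank ones.

1. Bring the RNAi and empty-vector cultures to the same optical density. For each milliliter of food, use 1,000, 850, 750, 670 or 500 µL of RNAi culture and make up the rest with vector. Give every well the same amount.

2. Run lin-35 on all five, adding the double if you have spare wells.

3. Take the mixture with the most RNAi culture that leaves only about 5–20% of lin-35 arrested. Two parts RNAi to one part vector is the first candidate. Don't spend time chasing half-maximal arrest, because you only need to see a rise.

4. If arrest collapses between neighboring mixtures, try the double on the weaker one or make an intermediate. Drop below half strength only if arrest is still common there.

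5. Run the double and both singles together from one preparation of food, since small dose errors matter on a steep curve. Give each genotype vector-only wells. Stay near 20°C and watch for warming in the imager, because many synMuv B mutants, including lin-35, can arrest at high temperature without RNAi. If all strains read near zero or near 100%, adjust the dose and repeat.

6. Confirm any enhancement with an inherently weak clone such as myo-2. A double that exceeds both singles supports separate pathways only if your deletion is also null.

The evidence for this window is slim and comes from one clone. Liquid culture and your induction conditions may shift it, so let your own pilot decide.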